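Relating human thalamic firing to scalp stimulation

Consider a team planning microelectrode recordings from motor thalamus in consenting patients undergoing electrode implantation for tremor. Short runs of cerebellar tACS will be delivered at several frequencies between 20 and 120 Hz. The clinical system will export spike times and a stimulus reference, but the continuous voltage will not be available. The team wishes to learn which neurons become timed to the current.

Conventional analysis takes the length of the mean phase vector, PLV1 = |mean(exp(iθ))|, which collapses when spikes gather at two opposite phases. A neuron with two equally filled, sharp peaks then appears indifferent to the stimulus. Cerebellar stimulation often produces opposed peaks in the thalamus of anesthetized rats. It is unknown whether people respond this way, so the analysis should allow for it.

For every neuron and frequency, draw the histogram of the N spike phases θ and also calculate PLV2 = |mean(exp(2iθ))|. Doubling superimposes peaks that lie half a cycle apart. Retain PLV1, which better captures a single peak.

A serviceable, cautious rule declares a response when the greater score is above 4.2/√N, or 0.21 for 400 spikes. Describe a significant response as bimodal only when PLV2 is the greater. When both fall short, state that no entrainment was detected with that many spikes.

Stimulus artifact and missed spikes can imitate two peaks, and examining them requires the voltage traces. This team should therefore publish both scores, judge responsiveness from the greater, and mark each bimodal response as unchecked for artifact.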